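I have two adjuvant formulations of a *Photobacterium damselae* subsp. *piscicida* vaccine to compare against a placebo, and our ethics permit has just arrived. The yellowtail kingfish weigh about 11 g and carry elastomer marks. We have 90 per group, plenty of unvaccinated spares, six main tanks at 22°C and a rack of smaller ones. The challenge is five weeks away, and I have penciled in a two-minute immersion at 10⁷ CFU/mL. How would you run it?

Give every fish one 1–2 mm scalpel cut on the tail, under anesthesia, right before its bath. Amend your permit first if it doesn't cover this. Unbroken skin appears to block the bacterium, so your present plan risks too few placebo deaths to rank the formulations, and adjusting concentration alone is unlikely to help. Once fish are cut, deaths increase with dose.

Support for this is limited, so check it with your isolate in two weeks. Expose about 20 cut spares to each of 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in duplicate tanks, alongside intact fish. Take forward whichever concentration gives 60–80% mortality.

For the main challenge, blind the operator, plate the bath, and stock 15 fish per group in each tank. Sharing is reasonable because this infection seldom passes to uninjured fish. To detect spread through fresh cuts, hold cut, sterile-bath fish in those tanks and on separate water.

Euthanize moribund fish, confirm infection by kidney culture and PCR, and report 100 × (1 − vaccinated mortality/placebo mortality) for each formulation. This figure may miss protection at the skin.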